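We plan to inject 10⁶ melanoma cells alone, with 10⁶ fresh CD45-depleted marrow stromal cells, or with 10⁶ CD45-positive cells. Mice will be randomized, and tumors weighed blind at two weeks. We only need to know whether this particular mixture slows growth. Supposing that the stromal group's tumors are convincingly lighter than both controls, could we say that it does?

You might fear that any added cells would hinder the tumor, but your CD45-positive group covers that. What catches my eye is the single high dose, since a response that fades with increasing amounts can escape such a test. Marrow stroma can behave that way, for unknown reasons, suppressing clearly at one cell per ten tumor cells, slightly at equal numbers, and undetectably at two per tumor cell.

That misleads people who generalize from a null result or want the best dose. You would have a positive result and a claim confined to the mixture tested. A stronger effect at some lower dose could not undo it.

So yes, run it as planned, with no extra doses. Results are mixed across labs, so check that yours holds in the usual independent repeat, and report suppression at one stromal cell per tumor cell.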